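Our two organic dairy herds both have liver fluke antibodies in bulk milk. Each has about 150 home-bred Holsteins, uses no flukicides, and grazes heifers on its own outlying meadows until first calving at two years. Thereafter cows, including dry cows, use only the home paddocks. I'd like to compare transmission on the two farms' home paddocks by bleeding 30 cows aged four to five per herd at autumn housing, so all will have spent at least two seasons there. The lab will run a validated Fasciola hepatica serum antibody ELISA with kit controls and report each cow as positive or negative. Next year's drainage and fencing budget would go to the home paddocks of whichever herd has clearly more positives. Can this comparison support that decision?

The decision requires a difference in antibody prevalence to reflect infection acquired on the home paddocks. Home breeding excludes purchased infections, neither herd uses flukicides, and age, breed and sampling season are matched. A validated ELISA covers assay performance. With 30 cows per herd, only a gap of roughly 25 to 30 percentage points would be convincing, but the plan already demands a clear difference.

The remaining issue is when the cows became infected. Each grazed outlying meadows until age two, and those meadows differ between farms. Sampling at four to five leaves two to three years for that exposure to disappear. Cattle eliminate many flukes within a year, but without treatment some can survive for two years or longer. Survivors keep stimulating antibodies, which then take further months to fade after the last fluke dies. The combined duration overlaps the interval allowed, so two seasons at home do not reliably erase infection acquired as a heifer.

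A positive or negative result makes this worse, because a dwindling old infection scores the same as repeated new ones. A farm with heavily infested meadows and safe home paddocks could therefore have more positives and receive the money for the wrong land. Alternatively, heavy heifer exposure could push both herds towards the ceiling and conceal a real difference at home. Bulk milk cannot resolve this, since it comes from cows with the same history. Faecal egg or antigen tests would show current infection without locating its source.

What identifies the source is a new infection in an animal known to have grazed only the land in question. The proposed comparison therefore cannot support the budget decision alone. Instead, screen cows that have already spent a season at home just before spring turnout, when winter housing has allowed earlier infections to become detectable, and retest the negatives at autumn housing. Allocate the budget on a clear difference in the proportion that turn positive. If too few negative cows are available, use fluke-free tracer animals on both sets of home paddocks.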